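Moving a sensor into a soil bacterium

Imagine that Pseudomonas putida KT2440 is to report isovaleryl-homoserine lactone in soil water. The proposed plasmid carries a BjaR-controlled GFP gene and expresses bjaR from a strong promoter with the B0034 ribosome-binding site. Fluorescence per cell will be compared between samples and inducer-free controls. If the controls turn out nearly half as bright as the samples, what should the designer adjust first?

Turn down activator translation first. Plentiful BjaR can activate without inducer, so strong expression can spoil contrast. In E. coli, replacing B0034 with B0033 on a strongly transcribed, high-copy bjaR gives about tenfold less leak and fourfold more output, while quadrupling the half-maximal dose. The benefit is not established in P. putida, which may need stronger translation. Make the same replacement, leaving GFP unchanged, and compare it with the parent at zero, expected and saturating inducer. Keep B0033 if background falls and the signal holds at soil-water concentrations.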